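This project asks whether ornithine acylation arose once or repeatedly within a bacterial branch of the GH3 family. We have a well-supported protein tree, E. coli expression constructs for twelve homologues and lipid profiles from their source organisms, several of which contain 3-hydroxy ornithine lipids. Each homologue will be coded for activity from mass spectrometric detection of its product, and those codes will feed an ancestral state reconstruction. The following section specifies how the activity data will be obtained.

Assay all twelve first as crude extracts supplied with ATP, Mg²⁺, ornithine and free fatty acid sonicated in Triton X-100, running palmitate alongside the expected hydroxy acid. Code a homologue as active if either yields ATP-dependent acyl ornithine absent from vector controls. Profiling living E. coli can miss working enzymes altogether, while offering only the hydroxy acid can leave their signal near background. Both errors would put spurious losses or origins on the tree. Because the conditions derive from one family member, try further chain lengths and repeat the reconstruction with negatives coded as unknown.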